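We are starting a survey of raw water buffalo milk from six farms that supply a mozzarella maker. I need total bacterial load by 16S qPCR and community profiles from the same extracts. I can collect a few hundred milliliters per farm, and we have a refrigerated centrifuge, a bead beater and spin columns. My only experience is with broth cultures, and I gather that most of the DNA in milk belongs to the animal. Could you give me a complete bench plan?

The habit to drop from culture work is spinning straight away. Milk needs EDTA first, or casein and cells compact into a clot. Giving that pellet a short EDTA treatment does not make up the difference, even when the amount seems chemically sufficient. For host-depleted cow's milk, early addition is worth around three to four times the signal, or up to about two cycles.

1. Before centrifuging, blend 45 mL milk, 3 mL of 0.5 M EDTA (pH 8.0) and 2 mL TE.
2. Centrifuge at 4 °C and 13,000 × g for 20 minutes. The pellet should be free of curd. Take off the fat and leave 1 mL of liquid.
3. Resuspend, spin for one minute at 16,000 × g, and retain the pellet in 100 µL.
4. Start host depletion with 880 µL quarter-strength Ringer's solution and 20 µL proteinase K (20 mg/mL). After 30 minutes at 55 °C, spin for five minutes at 5,000 × g and discard the liquid.
5. Add 10 U DNase I in 100 µL buffer containing magnesium. Allow 20 minutes at 37 °C, then 10 minutes at 85 °C to inactivate it.
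6. Treat with lysozyme plus mutanolysin for 30 minutes and proteinase K for another 30. Bead-beat, then column-purify. Omitting beads often lowers yield, and omitting enzymes underrepresents staphylococci and streptococci.
7. Assess extracts by 16S qPCR against blanks. Depletion should remove about nine-tenths of total DNA, so a low concentration is no sign of failure.
8. Build libraries with about 20 initial and 10 barcoding cycles. Pool replicate reactions if necessary, since 30 or more initial cycles skew abundances and reduce diversity.

The benefit rests on little evidence, and neither its size in buffalo milk nor EDTA's effect on community profiles is established. Begin by comparing early and late addition in replicate on one farm's milk, including template dilutions for inhibition, and sequence both sets. Then fix the order for all six farms.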